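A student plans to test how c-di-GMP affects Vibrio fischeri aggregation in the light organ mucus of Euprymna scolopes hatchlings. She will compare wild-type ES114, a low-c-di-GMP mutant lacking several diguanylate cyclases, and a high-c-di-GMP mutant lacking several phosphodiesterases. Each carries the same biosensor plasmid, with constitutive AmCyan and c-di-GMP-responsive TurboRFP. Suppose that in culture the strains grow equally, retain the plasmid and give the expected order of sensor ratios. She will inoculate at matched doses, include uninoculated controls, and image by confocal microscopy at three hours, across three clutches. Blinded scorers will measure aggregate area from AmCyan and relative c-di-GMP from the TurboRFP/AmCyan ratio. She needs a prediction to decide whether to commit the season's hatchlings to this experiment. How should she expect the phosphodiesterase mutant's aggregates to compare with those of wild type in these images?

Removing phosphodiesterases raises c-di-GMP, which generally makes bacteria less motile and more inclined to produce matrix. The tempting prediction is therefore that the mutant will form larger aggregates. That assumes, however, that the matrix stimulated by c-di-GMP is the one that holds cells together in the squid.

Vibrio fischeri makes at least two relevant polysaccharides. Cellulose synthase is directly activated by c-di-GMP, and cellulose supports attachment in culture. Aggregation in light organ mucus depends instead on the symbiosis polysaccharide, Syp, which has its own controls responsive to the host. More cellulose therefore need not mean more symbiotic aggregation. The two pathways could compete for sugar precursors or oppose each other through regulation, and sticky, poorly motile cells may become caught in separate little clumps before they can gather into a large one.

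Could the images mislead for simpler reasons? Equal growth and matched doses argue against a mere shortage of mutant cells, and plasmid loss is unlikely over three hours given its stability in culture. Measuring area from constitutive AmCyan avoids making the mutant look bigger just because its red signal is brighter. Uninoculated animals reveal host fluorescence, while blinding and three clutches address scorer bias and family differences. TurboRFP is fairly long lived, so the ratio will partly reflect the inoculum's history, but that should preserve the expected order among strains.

But could the sensor change the aggregates it is meant to show? The plasmid is identical in all three strains, yet its output is not. By design, the phosphodiesterase mutant makes the most TurboRFP, so any side effect of heavy reporter expression falls hardest on the strain she cares about. Equal growth and correctly ordered ratios in culture do not show that those cells still stick together normally in mucus.

The mutant could therefore appear as small, loose groups even if it would otherwise form the largest aggregates. She could not tell that apart from a real conflict between cellulose and Syp, and outlining in AmCyan cannot undo a change in behavior.

She should not commit the season to this design. She should take aggregate size and number from separate animals whose bacteria carry only a plain constitutive label such as GFP, at the same dose and time point. She should then trust sensor ratios only in strains whose aggregates match that reference, checking the phosphodiesterase mutant first.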